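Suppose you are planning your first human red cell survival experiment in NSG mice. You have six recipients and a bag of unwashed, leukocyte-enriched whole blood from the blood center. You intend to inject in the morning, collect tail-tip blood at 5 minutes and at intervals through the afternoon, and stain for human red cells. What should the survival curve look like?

With this product, the human red cell frequency can rise for 2–4 hours after injection. Calling the 5-minute sample 100% can therefore give afternoon survival above 100%. Possible explanations include the release of sequestered cells and an early undercount from aggregates or poor tail perfusion.

1. For clearance work, substitute leukoreduced packed red cells, because they decline without rebound. They give no platelet or leukocyte readout.
2. Give all six mice the same dose, since normalizing does not cancel dose effects. A workable amount is 7.58 × 10^8 cells in 200 µl.
3. Collect at 2, 5, 30, 120 and 240 minutes. Expect packed cells to peak at about 1–3 minutes and to be low already at 5, with some accumulating in liver and lung.
4. Divide by the 2-minute value and call the result relative survival. Show raw frequencies too, because division conceals earlier loss.
5. If you must use the original bag, do not count on an earlier baseline to fix it. Where values rise, report the raw curve and leave out the half-life.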